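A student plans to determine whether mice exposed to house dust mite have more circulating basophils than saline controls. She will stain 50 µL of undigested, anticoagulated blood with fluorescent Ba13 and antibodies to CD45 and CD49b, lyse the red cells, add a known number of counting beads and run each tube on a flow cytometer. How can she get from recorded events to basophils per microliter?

Gate the basophils consistently as single, CD45-low, CD49b-positive cells stained by Ba13, because the whole calculation rests on that count.

Let their concentration in blood be C. A blood volume V then supplies C × V basophils. If the cytometer records a fraction f of the tube, the number of basophil events is B = f × C × V. Assuming that beads and cells are well mixed and recovered equally, N added beads yield E = f × N bead events. Dividing cancels f and gives C = (B/E) × (N/V).

Ba13 does raise a concern when used as a stimulus. In collagenase-digested naive C57BL/6 lung, 1 µg/mL leaves cytokine release at control levels while MAR-1 induces it. Laboratories differ on this, so anyone setting up that assay should check both against isotypes. Here, however, Ba13 only labels cells in undigested blood, and no term in the equation depends on secretion.

She should keep Ba13 in the panel, calculate C with V = 50 µL, and compare the groups.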